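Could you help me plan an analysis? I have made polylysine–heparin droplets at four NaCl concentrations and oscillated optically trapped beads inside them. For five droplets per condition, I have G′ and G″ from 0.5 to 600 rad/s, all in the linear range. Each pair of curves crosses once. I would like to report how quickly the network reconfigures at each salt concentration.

Get that time by fitting the full curves to two Maxwell modes. Condensates often have fast conformational motion (time τ₀, viscosity η₀) as well as slower network reconfiguration (τ₁, η₁). Once η₀/η₁ exceeds roughly 0.25, the inverse crossover frequency lies nearer τ₀, even with one clean crossing. It can be severalfold to over tenfold too short and scramble your salt series.

1. Fit G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²] together, with shared, nonnegative parameters and τ₀ < τ₁. Use logarithmic residuals and several starting guesses.
2. Compare simpler models using residuals and an information criterion. Fix τ₀ at zero if it is indistinguishable from zero, and keep just one mode if that suffices.
3. Bootstrap over droplets, and confirm that 1/τ₁ falls inside your sweep. Measure lower frequencies if τ₁ is poorly constrained.
4. Report τ₁ for each condition, alongside τ₀ and η₀/η₁, leaving differences within uncertainty unranked.

Because your droplets are held together electrostatically, expect added salt to shorten τ₁.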